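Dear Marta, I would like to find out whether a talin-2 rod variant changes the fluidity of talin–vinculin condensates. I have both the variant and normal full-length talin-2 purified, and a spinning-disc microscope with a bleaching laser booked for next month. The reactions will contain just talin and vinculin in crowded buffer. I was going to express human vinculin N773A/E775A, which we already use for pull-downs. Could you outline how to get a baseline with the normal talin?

Change the vinculin before you start purifying. Its head holds its tail at two places, and your pull-down mutant weakens only one of them. With closed talin-2 and no other activator, the remaining contact is enough to leave you with essentially nothing to bleach.

1. Add K944Q, R945Q and K1061Q to your full-length N773A/E775A construct, and verify all five changes by sequencing. Express it in bacteria with a C-terminal SNAP–His tag for purification and labelling. Do not switch to D1 as a shortcut. That fragment binds talin without condensing it, probably because it cannot join dimers together.

2. Check that both talin-2 constructs retain the dimerisation domain.

3. Make the assay buffer: 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger.

4. Combine the protein stocks first and then dilute them. Condensation is sensitive to salt, so include what the stocks contribute and match it between the two talins.

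5. Begin with an equimolar series spanning 1 to 6 µM. That range is only a guess, so choose your working concentration from total droplet volume after one hour at room temperature.

6. Look for round droplets that fuse and regain fluorescence after bleaching. Stagger your reactions so that normal and variant talin are bleached at the same age. Recovery slows with maturation, which could otherwise pass for an effect of your variant.

7. Run specificity controls. Wild-type vinculin should give no droplets, nor should the fivefold mutant with A50I added to block talin binding. Talin lacking its dimerisation domain should condense much less.

If the baseline is blank, recheck the vinculin construct before raising the methylcellulose. Keep your conclusions to these low-salt, crowded conditions, as the requirement for opening both contacts may differ elsewhere.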